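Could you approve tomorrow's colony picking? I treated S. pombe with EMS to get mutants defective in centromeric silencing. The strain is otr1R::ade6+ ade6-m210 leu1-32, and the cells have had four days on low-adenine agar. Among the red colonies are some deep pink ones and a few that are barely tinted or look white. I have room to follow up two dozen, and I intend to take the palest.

Go ahead with the palest. That choice misleads when the endogenous allele is ade6-DN/N, where clr4∆ is distinctly pink and whiter colonies can be chaperone or transcription mutants. Your strain carries ade6-m210, in which losing heterochromatin gives faint pink to nearly white colonies, so the usual reading applies.

Take your two dozen and restreak them beside the parent and clr4∆ in the same background. Labs report mixed results on shade, and this lets you verify yours. Then confirm loss of silencing by RT-qPCR of the reporter, as you would after any color screen.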